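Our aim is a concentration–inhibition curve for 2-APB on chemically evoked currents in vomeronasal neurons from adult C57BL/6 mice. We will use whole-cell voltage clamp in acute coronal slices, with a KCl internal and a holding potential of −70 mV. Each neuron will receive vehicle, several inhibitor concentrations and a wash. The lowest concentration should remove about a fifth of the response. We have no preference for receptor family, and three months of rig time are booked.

Stimulus choice sets our resolution. The convenient option, 1:100 urine, gives about 3 pA, so our smallest effect would be roughly 0.6 pA and comparable to noise. We will therefore use 10 nM estradiol disulfate (E1050), freshly diluted from DMSO with vehicle matched throughout, and plan for 500 pA responses and a 100 pA effect.

Responders are uncommon, about a tenth of cells at best and possibly under 1%, so rig time is reserved for screening apical neurons, aided by calcium imaging. The expected amplitude rests on limited recordings from InsP3 receptor mutant mice. We will verify its size and stability in our strain with KCl before starting curves.

Repeated focal 5 s pulses in vehicle will define the recovery interval, rundown and coefficient of variation. The pulse count per condition, n, must keep CV × √(2/n) below about 0.07. Block will be 1 − I(2-APB)/I(vehicle) within each cell, with washout recovery required. We will report an apparent IC50, because the site of inhibition is untested.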